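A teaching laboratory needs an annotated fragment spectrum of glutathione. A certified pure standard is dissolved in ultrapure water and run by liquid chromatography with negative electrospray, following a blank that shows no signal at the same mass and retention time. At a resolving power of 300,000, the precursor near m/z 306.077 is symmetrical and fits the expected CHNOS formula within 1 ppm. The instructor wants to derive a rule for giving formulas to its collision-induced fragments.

Fragments arise when a precursor sheds some of its atoms, so for singly charged ions, Δm = precursor m/z − product m/z is the mass lost. Every loss must therefore be a subformula of its parent.

A peak, however, spans m/R, here about 1 mDa. In complex mixtures it may conceal additional parents containing P, Cl or F, so losses bearing those elements need checking before filtering.

Here a pure, chromatographed standard with a clean blank supplies one known parent. The ordinary rule follows: enumerate that ion's subformulas and assign those matching each measured Δm.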